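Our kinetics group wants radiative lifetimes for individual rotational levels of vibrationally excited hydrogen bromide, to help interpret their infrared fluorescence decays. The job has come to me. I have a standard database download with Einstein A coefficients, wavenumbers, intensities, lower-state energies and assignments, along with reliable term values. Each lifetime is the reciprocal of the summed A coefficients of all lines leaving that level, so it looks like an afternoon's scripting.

I should verify the branch labels before summing anything by upper state. A wrong letter sends a correct A coefficient to the wrong upper J, shortening one lifetime and lengthening another, while the spectrum looks normal. I'll match the download to its parent list on exact lower state, position to 0.005 cm⁻¹ and intensity to a factor of two, leaving upper labels out. Disputed lines get the allowed J′ whose term value reproduces E″ + ν. This download may be clean, which the mismatch count will show. Then I can sum.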